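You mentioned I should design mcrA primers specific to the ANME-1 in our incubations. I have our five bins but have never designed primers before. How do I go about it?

Align your ANME-1 mcrA genes with the ones you want to exclude, and put the primers where yours agree and the others differ. I'm assuming this is for qPCR. Check published ANME-1 primers against the alignment first, since a matching pair would save you the work.

Extract the mcrA nucleotide sequences from your bins, using tBLASTn on the whole assembly if any are missing. Add 10 to 20 ANME-1 references from NCBI, every other mcrA in your assembly, and some ANME-2, ANME-3 and methanogen sequences. Align them with MAFFT and view the result in AliView.

If a bin has a lone mcrA of about 1.4 kb instead of 1.7 kb, it may be a truncated second copy. Check for flanking XerC/XerD-type integrases, and run BLASTX from mcrG to its contig end for an unannotated fragment of the full-length copy. Finding both suggests two similar copies, so primers in their shared region would count that genome twice.

Look for two conserved sites giving a product of 100 to 200 bp, or 350 to 450 bp for amplicon sequencing. Give these to Primer3, asking for 18 to 24 bases, 40 to 60% GC and melting temperatures near 60 °C, within 2 °C of each other. Aim for at least three mismatches per primer against nontargets, including one at or next to the 3′ end, where they matter most. Allow up to two degenerate positions, away from that end. If your five sequences need more, design separate pairs for subgroups. DECIPHER in R can automate the search if nothing stands out.

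Check dimers and hairpins in OligoAnalyzer and specificity in Primer-BLAST, then order three pairs with standard desalting. Run a 55 to 65 °C annealing gradient with 400 nM of each primer and 1 to 5 ng of incubation DNA, alongside water and methanogen or ANME-2 DNA as negatives. Choose the highest temperature giving one strong band, and sequence the product to confirm its identity.

Finally, run a tenfold dilution series of a synthetic target fragment, looking for 90 to 110% efficiency and a single melt peak. Keep that stock away from your setup bench, as it contaminates easily. Test your samples neat and at 1:10 too, because a shift well under 3.3 cycles reveals inhibition that could be mistaken for poor primers.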